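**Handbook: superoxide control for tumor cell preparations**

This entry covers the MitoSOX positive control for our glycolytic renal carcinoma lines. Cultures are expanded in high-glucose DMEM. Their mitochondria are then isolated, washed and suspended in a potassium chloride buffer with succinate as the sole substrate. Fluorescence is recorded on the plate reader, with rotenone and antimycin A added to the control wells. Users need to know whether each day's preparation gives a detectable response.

1. Keep the usual buffer. Glucose can mask the inhibitor response in intact glycolytic cells treated for hours, which may then need glucose-free medium. These washed mitochondria have neither glucose nor glycolysis, so that concern does not apply.
2. Add MitoSOX and the inhibitors as usual. Succinate feeds electrons in beyond the rotenone block, allowing superoxide formation at antimycin-inhibited complex III.
3. Read promptly alongside vehicle wells and mitochondria-free blanks. Inhibitor responses differ between laboratories, so verify that the blank-corrected signal rises faster than in vehicle wells before accepting the control.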